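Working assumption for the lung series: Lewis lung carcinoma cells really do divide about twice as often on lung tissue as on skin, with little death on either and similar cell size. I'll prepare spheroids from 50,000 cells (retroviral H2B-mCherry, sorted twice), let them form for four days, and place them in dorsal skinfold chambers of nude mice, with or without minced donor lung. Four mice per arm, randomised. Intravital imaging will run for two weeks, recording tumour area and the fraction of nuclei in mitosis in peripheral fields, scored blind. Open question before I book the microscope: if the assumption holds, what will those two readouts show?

The obvious expectation is more mitotic nuclei and faster expansion on lung. Mitotic fraction is roughly the duration of mitosis divided by the cycle time, so dividing twice as often should roughly double it, provided mitosis itself takes about as long. With similar cell size and little death, the extra divisions become extra tumour.

Could the H2B-mCherry label undo this? A heavily expressed histone fusion might slow division or disturb chromosome segregation. However, these fusions are generally well tolerated, and both arms receive the same twice-sorted population, so any modest cost is shared. To erase the contrast, the label would have to hold cells back much more on lung than on skin, or nearly stop growth in both. Nothing here suggests either, so it does not change the prediction.

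The expected result holds. Peripheral fields on lung should show about twice the mitotic fraction, for example roughly 2% against 1%. Counting a few thousand nuclei per mouse will give usable estimates, with the mouse as the unit of comparison. Area curves should start together and diverge, with lung clearly ahead by the second week. The final area ratio need not be two, because the growth advantage compounds and some growth goes into thickness. Four mice per arm should show the direction of an effect this large, though its size will be approximate. Book the microscope.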